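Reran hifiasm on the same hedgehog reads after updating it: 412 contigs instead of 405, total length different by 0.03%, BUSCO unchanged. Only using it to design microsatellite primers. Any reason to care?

No, there's no reason to care. A few contigs either way and a 0.03% change in length are normal between hifiasm versions, because small changes to read correction and graph cleaning alter how awkward repeats get resolved. The unique sequence you want for primers will be essentially the same. Keep whichever assembly you've already started with, or use the new one if you haven't, and record the version, since contig names and coordinates won't carry over.

For the markers, I'd search with MISA or Krait for perfect tetranucleotide repeats of about 8 to 15 units, which stutter less than dinucleotides and are easier to score. In Primer3, aim for primers of 18 to 24 bases, melting temperatures near 60 °C and products of 100 to 300 bp, or under 200 bp for droppings or shed hair. Keep primers out of masked repeats, check that each pair gives only one predicted product, and spread the loci across long contigs.

If you have hifiasm's two haplotype outputs, compare your candidates between them. Loci that differ in repeat number are already polymorphic in your animal, and you can avoid flanking variants that would cause null alleles. Testing 24 to 48 pairs on about eight unrelated hedgehogs should leave you with a useful panel.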